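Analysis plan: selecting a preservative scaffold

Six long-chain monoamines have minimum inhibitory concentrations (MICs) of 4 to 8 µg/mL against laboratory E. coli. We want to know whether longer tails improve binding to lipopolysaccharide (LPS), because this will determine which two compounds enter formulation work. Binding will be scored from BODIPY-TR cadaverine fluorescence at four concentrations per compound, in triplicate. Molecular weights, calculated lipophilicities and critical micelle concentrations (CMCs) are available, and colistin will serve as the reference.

The tail-length analysis will use only responses from the rising part of each curve. Singly charged amphiphiles can displace much of the probe at a quarter of their MIC, then lose signal from about twice the MIC. Released probe probably quenches itself in mixed amphiphile–LPS micelles. If longer tails bring that decline forward, scoring at one high dose could suggest that they weaken binding and send the wrong compounds to formulation.

1. We will titrate the shortest and longest compounds up to four times their MICs, with LPS present, to locate any peak. LPS, probe, buffer and incubation time will then remain fixed.

2. The default series will be one eighth, one quarter, one half and one times the MIC, giving 0.5, 1, 2 and 4 µg/mL for an MIC of 4 µg/mL. We will lower it if the peak comes early, or extend it in twofold steps if responses remain small and rising.

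3. Responses will be calculated as 100 × (F − F0)/(Fref − F0), where F is sample fluorescence, F0 is LPS plus probe, and Fref is LPS plus probe with 60 µg/mL colistin.

4. Any decline exceeding replicate error will be reported as suspected quenching and omitted from binding fits. No peak will be interpreted as saturation.

5. Flagged points will stay excluded even if they lie below the CMC, the wells are clear, or the controls look normal. Mixed micelles can form below the CMC without turbidity, cannot form in LPS-free controls, and are not revealed by the colistin curve.

6. We will rank compounds at a molar concentration within all six rising ranges, plot those responses against tail length, and select candidates on that basis.

The default window rests on sparse evidence, and the micelle mechanism is unconfirmed. The pilot curves will therefore take precedence over the MIC guide.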